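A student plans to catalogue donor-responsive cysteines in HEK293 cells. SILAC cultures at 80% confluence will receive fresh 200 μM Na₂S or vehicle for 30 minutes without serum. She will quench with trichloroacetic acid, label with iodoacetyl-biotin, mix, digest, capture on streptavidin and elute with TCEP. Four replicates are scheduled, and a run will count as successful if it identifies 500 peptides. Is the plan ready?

Consider what would show that the treatment had worked. The plan rests on one short dose of a compound that acts indirectly, and its test of success is one that untreated material could pass. When a compound needs further chemistry before it can act, adding it doesn't guarantee an effect, and a plentiful background can hide the absence of one.

Sulfide cannot directly persulfidate reduced thiols, and resting cells already yield many enriched peptides. The student could therefore meet her target, induce nothing detectable, and catalogue a few noisy ratios as responsive sites.

The plan needs a pilot. In HEK293 cells this pulse can leave virtually every quantified site unchanged, while polysulfide raises most of them, probably because it reacts directly. Findings vary among laboratories: sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, and the reason for the contrast is untested.

She should compare vehicle, Na₂S and Na₂S₄ in her own cells, with both donors at 200 μM for 30 minutes. Each ratio should be divided by the median for non-cysteine peptides in the unenriched input, and success judged by an upward shift in the distribution. If only Na₂S₄ produces one, she should build the catalogue with it. If neither does, she should examine the reagents, enrichment and normalisation before committing the four replicates.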